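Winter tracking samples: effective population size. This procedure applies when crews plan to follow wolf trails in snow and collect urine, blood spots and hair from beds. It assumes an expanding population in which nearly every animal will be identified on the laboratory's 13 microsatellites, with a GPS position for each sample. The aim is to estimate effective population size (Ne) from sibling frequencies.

1. Merge repeat detections and form five-year cohorts, so that each wolf counts once per period.

2. Choose a first-degree relatedness cutoff from simulated families, starting at 0.45. Simulation fits the cutoff to our markers.

3. Set the kin removal distance to about one home range, initially 10 to 15 km. This is the critical setting. Do not enlarge it to cover a long day's trail: in nearly fully sampled wolves, 25 km yields an Ne roughly 40% lower than 10 km, even though more relatives are removed.

4. Drop one member of each close-kin pair within that distance. Following a trail samples a family together, and oversampled families bias Ne downward.

5. Run COLONY with full likelihood and monogamy, which suits pair-breeding wolves.

6. Where life histories exist, compare with Ne = (kN − 1)/(k − 1 + V/k), expecting close agreement at the period's end. N counts territorial adults, and k and V are the mean and variance of lifetime offspring that establish territories.

7. Report the locally pruned estimate together with the distance used.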